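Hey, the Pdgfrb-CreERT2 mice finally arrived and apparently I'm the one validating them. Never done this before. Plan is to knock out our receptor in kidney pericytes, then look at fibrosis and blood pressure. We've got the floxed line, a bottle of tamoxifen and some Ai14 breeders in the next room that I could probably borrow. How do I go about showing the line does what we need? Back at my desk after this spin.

Borrow the Ai14s and cross them to the Cre line now, starting the floxed cross in parallel. You need to show both that Cre hits the right cells and that your receptor disappears, since Ai14 recombines more easily than most alleles.

- At about eight weeks, give tamoxifen at 75 mg/kg intraperitoneally for five days, using 20 mg/mL in corn oil. Dissolve it at 37°C, protected from light.
- Use three or four mice per group, including oil-only Cre-positive reporters to measure leak, and harvest two weeks later.
- Fix kidneys in 4% PFA for about four hours and cut frozen sections. Stain for PDGFRβ, CD31 and αSMA, and count the fraction of PDGFRβ cells that are tomato-positive, hoping for 80% or more.
- In Cre-positive flox/flox mice, measure receptor loss by qPCR on sorted cells, or by staining or RNAscope against the floxed region. Whole kidney can hide it. If deletion is poor, try a second course.

Expect labeling in fibroblasts, mesangial cells and vascular smooth muscle too, including outside the kidney. Check aorta and mesenteric arteries, because deletion there could change blood pressure by itself. Look over the reporters' other organs, including brain, under a fluorescence stereomicroscope too, since a preset tissue list can miss small sites. Test for receptor loss at any labeled site where it could affect pressure.

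For the real experiments, give Cre-negative floxed littermates tamoxifen too, and wait three to four weeks before injury or pressure measurements.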